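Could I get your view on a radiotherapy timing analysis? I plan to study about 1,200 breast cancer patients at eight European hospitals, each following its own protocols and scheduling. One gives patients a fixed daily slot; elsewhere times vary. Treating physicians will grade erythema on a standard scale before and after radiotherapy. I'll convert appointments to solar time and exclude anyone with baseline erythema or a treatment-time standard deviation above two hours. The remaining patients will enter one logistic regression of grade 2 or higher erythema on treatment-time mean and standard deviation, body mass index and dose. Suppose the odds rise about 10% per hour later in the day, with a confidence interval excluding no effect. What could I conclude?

Hospital routines do more than deliver a dose. Bolus and immobilisation materials raise skin dose, creams alter visible redness, and fractionation determines whether the reaction peaks before or after the final assessment. Physicians also differ in where they draw the grade 2 boundary. Body mass index and prescribed dose capture little of this, and because each hospital also sets its own schedule, these differences can be credited to treatment time.

The data handling can strengthen that link. Solar conversion shifts each hospital's appointments by a local offset, which can differ by an hour or more between sites. Excluding variable schedules preferentially retains the fixed-slot hospital. Including the standard deviation may partly identify that hospital, but it does not separate the other seven.

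The required bias is modest. An increase of 10% per hour amounts to an odds ratio of 1.21 over two hours, roughly the difference between erythema rates of 30% and 34%. Hospitals with different protocols and graders can easily differ by much more, enough to create, hide or reverse the pooled slope. The confidence interval does not account for this bias.

The result would therefore show only that later treatment and recorded erythema are associated in the pooled sample. It would not establish a time-of-day effect or justify morning appointments. The model should include hospital as a fixed effect, along with fractionation, boost and assessment timing, and the slope should be examined within each hospital. A slope that persists would support a timing effect, while one that collapses would point to hospital differences.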